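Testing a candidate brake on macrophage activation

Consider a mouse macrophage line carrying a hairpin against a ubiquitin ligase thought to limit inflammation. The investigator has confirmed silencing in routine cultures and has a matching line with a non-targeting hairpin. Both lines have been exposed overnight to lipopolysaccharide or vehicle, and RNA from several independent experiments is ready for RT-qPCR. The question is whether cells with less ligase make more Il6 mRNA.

Measuring Il6 alone assumes that silencing survives activation. A stimulus can, however, bring a silenced transcript partly or fully back within 24 hours. The lines then become alike, and even precise replicates can miss a real effect. The transcript may stay constant in control cells throughout, so the decisive sample is the stimulated knockdown at harvest.

1. Assay the ligase, Il6 and a stable reference gene in the same RNA from all four groups, meaning each line with and without stimulus.
2. Subtract reference Cq from ligase Cq to obtain ΔCq. For each treatment, calculate the remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control). A shift from 0.25 to 0.8 would mean that 75% silencing had dwindled to 20%.
3. Test the hairpin-by-treatment interaction on ΔCq for both the ligase and Il6. Plot every group relative to vehicle-treated controls, since a ratio cannot show which line changed.
4. If R nears 1 after stimulation, regard equal Il6 induction as inconclusive. Track ligase mRNA and protein across times and doses, seeking sustained depletion with a measurable, unsaturated response.
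5. Confirm with a knockout or acute inhibitor, neither of which relies on RNA interference. Also overexpress the ligase, which should reduce induction if it is a brake.
6. Verify the pathway before naming it. Here that could mean using TLR4-deficient cells. With poly(dA:dT), which can also activate RIG-I, a claim about STING needs cGAMP or STING knockout.

When the protein remains depleted throughout treatment, recovery cannot account for a null result. Saturation, bypass, redundancy and a true absence of effect remain possible.

The evidence for such recovery is narrow and concerns mRNA after DNA transfection. It establishes neither protein recovery nor a mechanism, and recovery has not been proven to weaken a phenotype. Steps 1 and 2 reveal whether the transcript returns with lipopolysaccharide.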